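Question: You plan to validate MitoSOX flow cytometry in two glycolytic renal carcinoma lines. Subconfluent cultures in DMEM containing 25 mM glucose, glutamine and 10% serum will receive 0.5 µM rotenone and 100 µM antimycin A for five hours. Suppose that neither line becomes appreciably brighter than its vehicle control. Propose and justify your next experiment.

Model answer: The validation rests on a single, undemanding condition. When a system can cope by other means, an effective intervention may leave the readout unchanged. In mouse stroke models, flow can largely recover by itself after a bare filament is removed, probably leaving an antiplatelet drug little clot to act on. A collagen coating supplies the missing challenge.

Here the cells probably cope by using glucose to make ATP and the NADPH that maintains their antioxidants. The inhibitors' capacity to raise superoxide would be underestimated, and the assay wrongly failed. More antimycin is unlikely to help, since the dose is already high.

I would add glucose withdrawal as a second challenge. In such cells it can have little effect alone, yet turn a slight inhibitor response into a large one. The evidence across laboratories is mixed, so each line needs its own comparison of vehicle and inhibitors, with and without glucose. I would rinse twice with warm PBS, retain glutamine and cystine, and use dialyzed serum, since 10% ordinary serum contributes roughly 0.5 mM glucose. After 4–6 hours at the same doses, or sooner if cells start dying, I would stain and measure live-cell medians. If glucose was masking the response, only the combined treatment should shift them strongly.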